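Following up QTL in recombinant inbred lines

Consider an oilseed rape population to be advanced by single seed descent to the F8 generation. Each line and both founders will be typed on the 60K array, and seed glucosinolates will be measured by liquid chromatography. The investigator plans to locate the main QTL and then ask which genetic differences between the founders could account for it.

A comparison of founder alleles assumes that both founders possess the interval, and a well-behaved SNP does not guarantee this. In doubled haploid rape, a SNP segregates cleanly within a C05 segment that one parent has replaced with duplicated A05 sequence. Nearby markers fail, but routine filtering hides them. The evidence covers that one replacement, so in inbred lines it is a possibility to test. The procedure below is serviceable, without being proven the best.

The essential step is to return to the unfiltered genotypes. Seek consecutive markers that give no call in one founder and approximately half the lines. Assign each line to a present or absent class by the block as a whole, disregarding occasional clean calls within it, and compare glucosinolates between classes. Set aside lines that remain heterozygous in the flanking regions, since this scoring is not established for them.

Next, amplify a site inside the block from each founder, avoiding cleanly calling probes and using primers common to both subgenomes. Sanger traces from the intact founder must show double peaks at several diagnostic bases; otherwise, redesign the primers. A single subgenome in the other founder supports loss, though it leaves the clean call unexplained. Mixed peaks are inconclusive, as an A duplicate may contain some C-type bases.

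In either event, measure copy number. Align long reads from the affected founder, at about tenfold coverage, to the intact founder's assembly, omitting secondary alignments. Regional depth divided by the chromosome mean is about one in unaffected sequence. A replacement yields about zero over the lost segment and two over its homoeologue.

Finally, locate the subgenome switches in the reads with subgenome-specific 15-mers, and amplify and sequence both junctions. Any assay based on them needs validation on known heterozygotes, which may look like homozygotes.

Where calls and depths are normal, compare alleles. Where replacement is confirmed, map the segment's presence and draw candidates from both the lost and the doubled genes.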